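Falling activity on enzyme-coated particles is easily misread as enzyme death. Yet an enzyme held by a binding peptide and only lightly crosslinked can withstand routine washes, then slip into a releasing solution with its activity intact.

Dark patches beneath cancer cells on fluorescent gelatin are similarly misread as digestion when the cells have torn the coating away, probably by pulling harder. Both errors mistake displacement for destruction.

**Exercise**

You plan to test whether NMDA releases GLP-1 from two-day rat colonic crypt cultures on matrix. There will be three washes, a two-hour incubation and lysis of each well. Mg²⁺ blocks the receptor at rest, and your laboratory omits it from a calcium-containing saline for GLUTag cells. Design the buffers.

**Solution**

The sample must stay attached through several exchanges, and a hold that survives one liquid may fail in another. Crypts take the place of the enzyme or gelatin. Washing them away reduces signal, while losing them during incubation can inflate the percentage secreted and suggest a false response.

Limited evidence shows that established crypts, unlike GLUTag cells, can detach rapidly without Mg²⁺ despite calcium, probably because integrins lose their hold. Extra crosslinking helps the enzyme, but living crypts call for a suitable buffer. Specify 1.2 mM Mg²⁺ for washes and stimulation. Pilot 0.6, 0.3 and 0.1 mM, counting identical fields before and afterwards. Choose the lowest level matching 1.2 mM for attachment, LDH leakage, and basal and forskolin/IBMX-stimulated secretion.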